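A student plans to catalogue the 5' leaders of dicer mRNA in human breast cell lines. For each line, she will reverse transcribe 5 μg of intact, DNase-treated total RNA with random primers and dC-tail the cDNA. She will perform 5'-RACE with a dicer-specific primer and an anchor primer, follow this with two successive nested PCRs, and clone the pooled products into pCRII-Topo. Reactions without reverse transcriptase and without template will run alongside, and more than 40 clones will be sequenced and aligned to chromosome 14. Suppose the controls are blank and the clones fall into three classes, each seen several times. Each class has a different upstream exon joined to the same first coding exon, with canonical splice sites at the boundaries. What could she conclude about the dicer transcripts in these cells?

With three rounds of amplification, it is fair to ask whether PCR could have manufactured the variants. Mispriming and template switching do occur, and the blank controls would not reveal them, since both need cDNA. Repeated clones are also weaker evidence than they look, because they may descend from one early molecule. The junctions are what persuade me. Artefacts tend to join sequences at chance stretches of similarity, whereas hers join upstream chromosome 14 exons to the same acceptor at canonical splice sites. Copying errors would have to mimic precise splicing three separate times, which is very unlikely. Genomic DNA would not supply those joins either.

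The other issue is whether the clones reach the true 5' ends. Terminal transferase tails any cDNA end, including one where reverse transcriptase stopped early, and nested PCR and cloning favour short products. This could readily shorten the apparent leaders, skew their proportions or hide a long, GC-rich one. It would not change the identity of the exons she did recover.

She can conclude that these cells make at least three dicer transcript forms with alternative upstream exons spliced to a common first coding exon. Provided those exons add no in-frame start codon, they are alternative 5' leaders that leave the protein's N-terminus unchanged. Alternative promoter use is a plausible origin, although exact start sites would need a cap-dependent method. She should not treat clone counts as abundances or the catalogue as exhaustive. If products were pooled across cell lines, junction-specific RT-PCR on each line would show which expresses which leader.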